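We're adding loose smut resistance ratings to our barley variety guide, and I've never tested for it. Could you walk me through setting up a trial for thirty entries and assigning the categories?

Plan on two generations, because loose smut (Ustilago nuda) infects at flowering and appears in plants grown from that seed. Dusting seed with spores won't work.

- Grow the thirty entries with susceptible and resistant checks, using two sowing dates to spread the work.
- Collect fresh local spores, refrigerate them dry, and mix about 1 g per liter of water on the day.
- At early flowering, usually as heads leave the boot, inject a drop into each floret with a fine syringe. Inoculate and tag six to eight heads per entry.
- Harvest those heads, let dormancy pass, and sow untreated seed in three replicates, aiming for 100 plants per entry. Vernalize winter types.
- At heading, record the percentage of smutted plants. Repeat the test if the susceptible check is below about 50%.

Use your region's scale if there is one. Otherwise, reasonable working classes are resistant up to 10%, moderately resistant at 11 to 30%, moderately susceptible at 31 to 50%, and susceptible above that. Confirm resistant ratings in a second test, since badly timed inoculation mimics resistance.

A greenhouse fits both generations of spring barley into about nine months. Injection bypasses the protection of closed flowering, so to rate field risk for such varieties, also grow them between smutted spreader rows and score their progeny.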